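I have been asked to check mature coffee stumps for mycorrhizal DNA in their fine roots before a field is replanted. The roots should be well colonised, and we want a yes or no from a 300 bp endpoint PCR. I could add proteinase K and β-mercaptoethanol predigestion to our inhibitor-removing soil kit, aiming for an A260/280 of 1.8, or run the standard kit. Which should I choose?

The first option assumes that a sample must reach a conventional benchmark to be worth testing. When some perfectly good cases never reach a benchmark, enforcing it turns them into apparent failures. People mapping drug-binding sites meet this when they require excess drug to block a labelled analogue. Real sites can fail that requirement, possibly because both molecules fit at once.

For me, 1.8 is the requirement and standard kit DNA is the overlooked site. Predigestion does improve the ratios, but it stretches extraction from 60–90 minutes to 2–3 hours with no demonstrated gain in detection. I would be paying to fix something that may not matter.

Standard kit extracts of colonised coffee roots can give the band at A260/280 near 1.1 and A260/230 near 0.3. CTAB extracts with marginally better ratios can fail. The evidence is limited, so a trial PCR gets the final say.

I will use the standard kit, dilute to an apparent 20 ng/µL even though the reading probably runs high, and amplify 2 µL in 25 µL for 35 cycles. A distinct band with a clean no-template lane is enough. I will vary the template and spike any negatives before changing methods.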